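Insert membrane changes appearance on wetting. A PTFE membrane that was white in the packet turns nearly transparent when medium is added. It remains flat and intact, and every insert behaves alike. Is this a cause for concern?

No, this is normal for hydrophilic PTFE culture inserts. The dry membrane looks white because light scatters at the many boundaries between the polymer and its air-filled pores. Medium has a refractive index very close to that of PTFE, so once it fills the pores, most of the scattering disappears. Even clearing is a sign that the membrane has wetted properly, and it lets you watch live cells on an inverted microscope.

Carry on as planned. If you ever see a patch that stays white, give it a few more minutes in medium before seeding. Lowering each insert into the well at a slight angle helps avoid trapping bubbles underneath.

If you're seeding adherent cells, check whether the inserts are precoated, since bare PTFE usually needs collagen or fibronectin for good attachment.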